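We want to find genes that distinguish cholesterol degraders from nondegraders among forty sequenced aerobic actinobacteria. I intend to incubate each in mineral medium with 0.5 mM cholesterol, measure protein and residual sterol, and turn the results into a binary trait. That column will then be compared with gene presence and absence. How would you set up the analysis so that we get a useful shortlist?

Put your effort into the trait column first. Some aerobic actinobacteria attack cholesterol only when given an appropriate carrier. Your single medium could place such strains, with their working genes, among the nondegraders and weaken the very associations you want.

1. Accept positives that repeat and clearly exceed controls.
2. Reculture the others in separate flasks with methyl-β-cyclodextrin (try 1%) and tyloxapol (try 0.1%). Check tolerance on a known substrate and reduce any dose that impairs growth. The basis of carrier preference is unsettled, so don't choose from the genome.
3. Give persistent negatives an additional organic substrate, both without a carrier and with each one. Some strains require substrate and carrier together.

Use duplicates, extract whole cultures, and include steroid-free and uninoculated controls for every medium. Keep metabolism and growth as separate traits. Growth requires cholesterol removal plus protein above the steroid-free control, without the extra substrate.

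Then run the association on metabolism under any condition, accounting for relatedness, and assign zeros only to strains that stayed negative throughout.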